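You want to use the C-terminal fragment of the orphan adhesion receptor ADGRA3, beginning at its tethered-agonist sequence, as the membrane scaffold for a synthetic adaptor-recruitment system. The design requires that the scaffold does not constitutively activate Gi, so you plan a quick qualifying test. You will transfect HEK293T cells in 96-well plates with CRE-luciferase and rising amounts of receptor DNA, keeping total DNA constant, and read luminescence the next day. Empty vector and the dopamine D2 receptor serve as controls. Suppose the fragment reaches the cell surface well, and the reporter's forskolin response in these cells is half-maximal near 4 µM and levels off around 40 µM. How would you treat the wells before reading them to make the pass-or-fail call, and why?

Gi lowers cAMP production, and resting cells make little cAMP, so you need forskolin to create a signal that can fall. At 40 µM the reporter has levelled off, and a real drop in cAMP could leave the light unchanged. Near 4 µM it has room to move both ways. Because luciferase must be transcribed and translated, that stimulation needs several hours.

Now suppose the light stays flat as receptor DNA rises. Would that mean Gi is silent? Poor delivery to the membrane is not a concern, since surface expression is good, and constant total DNA takes care of unequal plasmid load. But CRE-driven transcription sums everything acting on CREB. An orphan fragment with its tethered agonist exposed could engage Gs as well as Gi, and the two effects could cancel. You would then pass a scaffold that violates your requirement.

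A falling signal would be ambiguous too. Making large amounts of a membrane protein can burden cells and reduce luciferase production without involving Gi at all. The D2 control shows that the assay can detect inhibition, but it cannot explain what your fragment is doing.

You therefore need to remove Gi signalling while leaving those other influences in place. Pertussis toxin does this by uncoupling Gi from receptors. Any hidden inhibition should appear as a rise in light after toxin treatment, whereas expression burden and Gs stimulation should persist. The toxin may also lift the signal in empty-vector cells, so that is your baseline for comparison.

I would treat matched wells at every DNA dose overnight with about 100 ng/mL pertussis toxin or vehicle, then give all of them 4 µM forskolin for about five hours before reading. Fail the scaffold if the toxin produces a reproducible, DNA-dependent fold increase beyond that in empty vector, and otherwise pass it. Accept a pass only if agonist-stimulated D2 shows inhibition that the toxin reverses, and the fragment's wells remain below the reporter's ceiling. I am fairly confident that this will catch Gi activity large enough to matter for your design.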